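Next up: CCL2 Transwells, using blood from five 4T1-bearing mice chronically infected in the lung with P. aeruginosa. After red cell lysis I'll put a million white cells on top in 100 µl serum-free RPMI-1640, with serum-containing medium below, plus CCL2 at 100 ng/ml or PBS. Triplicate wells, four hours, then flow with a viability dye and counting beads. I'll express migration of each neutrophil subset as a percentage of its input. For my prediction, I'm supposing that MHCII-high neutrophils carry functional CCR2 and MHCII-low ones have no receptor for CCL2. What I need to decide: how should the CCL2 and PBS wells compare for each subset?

The ingredient I would look at hardest is the serum. Having it only below creates its own attractant gradient, so your PBS wells will show real migration of both subsets. To hide CCL2, though, serum would have to bring nearly all the responsive cells across within four hours, or override their response. Ordinary culture serum usually gives a moderate background with room above it. It also helps by limiting CCL2 loss to plastic, and 100 ng/ml is roughly 10 nM, an effective concentration for CCR2. The gradient will soften with time, but neutrophils can respond well before it fades.

The other white cells are not inert either. Monocytes can consume CCL2 and release neutrophil attractants. However, blood from 4T1-bearing mice is usually dominated by neutrophils, and CCL2 alone is a weak trigger for such secretion. A relay would need to build a substantial second gradient quickly, and it would probably draw both subsets, so it is unlikely to mimic or erase a selective response.

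Lysis and handling can activate neutrophils, making them stick to the membrane or plate, and the serum-free wait may cost some viability. Beads correct for sampling volume but not for cells left attached. These losses should be broadly shared between CCL2 and PBS wells, lowering recovery without changing the direction. A brief lysis and a consistent harvest with cold EDTA should be enough.

On your assumption, predict that a higher percentage of input MHCII-high neutrophils will migrate with CCL2 than with PBS, while MHCII-low neutrophils will migrate about equally in both, at a background above zero. The subsets may have different baselines, so compare each with its own PBS wells within each mouse, using bead-derived absolute counts.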